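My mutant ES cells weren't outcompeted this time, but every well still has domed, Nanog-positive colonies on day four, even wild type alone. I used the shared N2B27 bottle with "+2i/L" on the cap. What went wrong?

The bottle is almost certainly the problem. "+2i/L" means it contains the MEK and GSK3 inhibitors plus LIF, which hold ES cells in the naive state. That explains the domed, Nanog-positive colonies even in wild type alone. This kind of competition generally starts as cells leave naive pluripotency, so the run says nothing against your mutant's phenotype.

For the repeat:

1. Get or make plain N2B27, with no inhibitors or LIF, and keep your own labelled aliquot. Ask whoever made the shared bottle to confirm what went in.
2. Start from healthy maintenance cultures of both lines. Dissociate them, then wash twice in plain medium to limit carryover.
3. Plate at the density and on the coating that worked before, with a 50:50 mix and each line alone. Measure the starting ratio, and change the medium daily.
4. Keep one wild-type well in the "+2i/L" medium alongside. This side-by-side comparison is the quickest confirmation of the cause.
5. Check at about 48 hours. In plain N2B27, colonies should be flattening and spreading, and Nanog should be falling. Oct4 persists longer, so it is a poor early check.
6. Count both populations on days three and four, recording absolute numbers as well as percentages so that you can compare each line with its growth alone.

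If the colonies stay domed in the new medium, remake it from fresh components in case supplements reached that stock too, and check that you aren't seeding so densely that the cells' own LIF delays exit. If that fails, thaw an earlier passage. If they differentiate properly but the mutants persist, allow another day or two, since cells coming from 2i can lag behind those from serum/LIF, and then try a small range of seeding densities.

If you still have the current plates, count them before discarding them. They make a useful undifferentiated control, showing whether the mutants keep up when differentiation is blocked.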